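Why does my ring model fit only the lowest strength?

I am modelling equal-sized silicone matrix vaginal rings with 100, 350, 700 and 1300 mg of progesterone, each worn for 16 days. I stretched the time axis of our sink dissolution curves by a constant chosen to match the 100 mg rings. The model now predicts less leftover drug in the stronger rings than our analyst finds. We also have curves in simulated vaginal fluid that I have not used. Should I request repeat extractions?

Check your constant first. It assumes that the body slows every ring equally. With a poorly soluble steroid, the fraction of a millilitre around the ring can apparently become saturated although absorption never stops. Stronger rings then give up only what the body removes, leaving the surplus your analyst finds.

Plot milligrams lost during wear against loading, and look at those unused curves. Overlap in simulated fluid hints at a ceiling, while a plateau in worn-ring losses is much firmer evidence. Your 100 mg ring may be nearing depletion, where loading still matters.

Refit each sink curve using P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), where P0 is the burst, A the fast pool and B the remaining load. Then solve P(16/(1 + γ)) = mean mass lost, with time in days, once per strength. Expect γ to climb steeply across a plateau. Smooth it against loading, staying within 100–1300 mg.

This has little validation across products, so refit without the 700 mg group and check how well you predict it.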